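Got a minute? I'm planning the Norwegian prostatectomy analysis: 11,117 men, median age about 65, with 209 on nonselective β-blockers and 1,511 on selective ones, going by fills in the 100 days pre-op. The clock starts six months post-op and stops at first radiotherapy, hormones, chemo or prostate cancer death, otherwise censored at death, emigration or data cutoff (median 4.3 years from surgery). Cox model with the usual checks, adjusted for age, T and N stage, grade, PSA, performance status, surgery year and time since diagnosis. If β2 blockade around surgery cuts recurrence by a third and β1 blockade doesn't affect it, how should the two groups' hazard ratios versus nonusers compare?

The detail that catches my eye is the censoring at death from other causes. Men on β-blockers have more cardiovascular disease, so more of them will die before they can be treated for recurrence, and you might wonder whether that makes the drugs look protective.

It would slightly lower the crude proportion ever treated, but your Cox model estimates a cause-specific hazard, the rate among men still alive and under observation. A man who dies stops contributing time at risk as well as events. To bias that rate, the extra deaths would have to fall selectively on men who were about to recur, beyond what stage, grade and PSA predict, and there is little reason for cardiac deaths to do that. They will also be few. Among men of about 65 who are fit for prostatectomy, I'd roughly expect 3 to 5% to die of other causes over this follow-up. Even doubling that in users removes only a few extra men per hundred, nowhere near enough to manufacture a one-third reduction. The selective users have cardiovascular disease too, so there is even less scope for it to separate the two groups.

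On your assumptions, then, the nonselective group should have a hazard ratio of about 0.67 against nonusers, because those drugs block β2 as well as β1, and the selective group should come out near 1.0.

The nonselective estimate will be much less precise. If roughly a fifth to a quarter of nonusers reach the endpoint, your 209 men would supply about 30 to 35 events, giving a 95% interval of roughly 0.47 to 0.95, against roughly 0.9 to 1.1 for the selective group. Report the direct nonselective versus selective contrast too, which should also be about 0.67.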